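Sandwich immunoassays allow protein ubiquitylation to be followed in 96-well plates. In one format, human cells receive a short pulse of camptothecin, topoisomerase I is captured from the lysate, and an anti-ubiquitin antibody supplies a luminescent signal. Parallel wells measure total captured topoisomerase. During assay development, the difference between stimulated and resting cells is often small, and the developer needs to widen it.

Most developers first preincubate with MG132, then switch to a p97 inhibitor if that disappoints. Either can shrink the window. Both probably strand ubiquitin in older conjugates, starving the induced reaction so severely that trapping its products cannot compensate. Extra target on chromatin offers no reassurance, because retained protein may carry less ubiquitin.

Optimize harvest time without either inhibitor instead. Denature the samples, dilute them into a compatible buffer, and digest with nuclease before capture. At the peak time, lay out vehicle, one-hour pretreatment, and inhibitor added with or after camptothecin, each with resting controls. Divide ubiquitin luminescence by total-target luminescence and express the result relative to resting vehicle wells. Late addition is speculative, so retain it only if it surpasses vehicle. If pretreatment lowers the response, assay another induced substrate and free ubiquitin to look for general depletion.

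This caution is extrapolated from UV-responsive proteins, and laboratories do not all see the effect. Use the comparison plate to determine whether it applies to topoisomerase I.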